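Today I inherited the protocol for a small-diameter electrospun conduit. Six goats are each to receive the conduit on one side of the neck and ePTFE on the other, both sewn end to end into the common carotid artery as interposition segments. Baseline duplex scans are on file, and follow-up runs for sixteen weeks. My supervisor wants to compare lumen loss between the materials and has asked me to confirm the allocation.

Two neck grafts would worry me if they emptied into the jugulars, because both veins could narrow and cause brain edema. Reports of that hazard are mixed, so anyone building such shunts should check with serial vein scans. Our grafts, however, run from artery to artery. There is no venous anastomosis, and both jugulars remain intact. I will keep the paired design, randomize which side receives our conduit, scan as scheduled, and compare lumen loss within each goat, accounting for every implant.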